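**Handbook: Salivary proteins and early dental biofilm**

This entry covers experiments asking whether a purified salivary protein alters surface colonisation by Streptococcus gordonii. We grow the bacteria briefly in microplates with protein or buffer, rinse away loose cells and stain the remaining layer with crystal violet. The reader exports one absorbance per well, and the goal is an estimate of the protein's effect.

A quick subtraction of protein-only wells can credit a protein with inhibition it never caused, because it may produce more staining alone than with bacteria. How widely this happens is unknown, so check each protein and plate type.

1. Put cultures and sterile medium, each with protein and with buffer, on every plate. Process them identically so that they are comparable.
2. Plot the four raw means. Sterile protein wells that clearly outstain treated cultures cannot represent their background, although paler ones do not prove that subtraction is safe.
3. Confirm that buffer cultures clearly exceed sterile buffer wells, since otherwise there is too little film to reveal inhibition.
4. **Subtract only the sterile buffer value from both cultures.** Test treated minus control, D, across independent experiments. This avoids removing background that may be absent.
5. Record sterile protein minus sterile buffer as the interference, I. If between none and all of it persists in cultures, the effect lies between D − I and D, apart from sampling error.
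6. Examine ambiguous cases microscopically, including increases smaller than I, because retained dye could explain them.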